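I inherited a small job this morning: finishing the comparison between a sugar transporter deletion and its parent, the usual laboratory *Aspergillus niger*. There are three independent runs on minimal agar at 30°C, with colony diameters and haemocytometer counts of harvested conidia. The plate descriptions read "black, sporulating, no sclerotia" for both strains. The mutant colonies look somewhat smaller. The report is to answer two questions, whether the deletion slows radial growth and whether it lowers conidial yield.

Do I need any more plates? The words "no sclerotia" would matter if I were being asked about sclerotium formation. This background makes essentially none on ordinary media, so matching zeros could conceal a defect, and I would have to grow both strains separately on malt extract agar with 1% Triton X-100. My two questions, though, concern growth and conidia. Both are measurable in the parent, and detergent-free plates are the right place to measure them. I can use what I have.

I will compare diameters at the same colony age within each run. For yield, I will multiply the conidial concentration, corrected for dilution, by the harvest volume. I will then divide by the harvested colony area as well, because a smaller colony can give fewer spores while sporulating normally. For each measure I will calculate the mutant-to-parent ratio per run, and show the three ratios with their mean and spread. My report will cover radial growth and conidial yield on minimal agar, with no claim about sclerotia.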